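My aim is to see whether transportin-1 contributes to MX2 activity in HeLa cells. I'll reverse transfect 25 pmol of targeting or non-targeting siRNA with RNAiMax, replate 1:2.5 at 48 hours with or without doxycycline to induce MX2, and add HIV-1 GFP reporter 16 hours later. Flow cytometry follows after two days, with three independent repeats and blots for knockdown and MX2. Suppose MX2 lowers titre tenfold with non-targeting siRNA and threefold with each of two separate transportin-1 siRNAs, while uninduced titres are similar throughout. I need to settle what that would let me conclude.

The useful measure is the ratio of uninduced to induced titre within each siRNA condition. That falls from ten to three. Since uninduced titres are similar, infection in the presence of MX2 rises from about 10% to about 33% of the uninduced level, a roughly threefold rescue. The steady baseline also argues against knockdown making cells generally sick or more permissive. Two separate siRNAs giving the same result make an off-target explanation unlikely.

Could the knockdown wear off during this schedule? Virus goes on at about 64 hours after transfection, and the steps MX2 acts on, up to nuclear entry, take place largely within the next day. That sits within the usual window of good siRNA depletion in HeLa cells, even with one modest split. Recovery by the time of flow cytometry would matter little because infection has already been decided. Any earlier recovery would shrink the rescue, so it could not have created this result.

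The planned blots will show whether transportin-1 is depleted and whether MX2 is induced comparably across siRNAs. I'll take those samples around the time of infection, calculate titres from the linear range of GFP positivity, and compare log fold restriction across the three repeats.

The remaining threefold inhibition could reflect residual transportin-1 or other import factors supporting MX2, so it does not tell me whether the requirement is absolute. Nor does this experiment distinguish direct binding from an effect on MX2 localisation or the virus's route into the nucleus.

With the blots showing knockdown and comparable MX2, I can conclude that transportin-1 contributes to MX2 restriction of HIV-1 in HeLa cells and is needed for its full activity, while depletion has little effect on infection without MX2.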